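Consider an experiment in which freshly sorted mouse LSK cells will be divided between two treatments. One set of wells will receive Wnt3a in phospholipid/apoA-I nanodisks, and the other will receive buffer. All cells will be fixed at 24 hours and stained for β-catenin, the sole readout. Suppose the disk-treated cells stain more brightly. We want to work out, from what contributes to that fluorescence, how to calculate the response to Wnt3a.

Begin by listing what goes into each reading.

1. Buffer-treated cells give a signal made up of staining background, A, and their resting β-catenin, B. Their reading is A + B.

2. Cells given loaded disks have those same components, plus any change caused by the carrier, C, and the further change caused by including Wnt3a, W. Their reading is A + B + C + W.

3. If both groups are fixed, stained and measured alike, A and B cancel on subtraction. This leaves loaded − buffer = C + W.

4. The difference can be assigned to Wnt3a when C is negligible, which depends on what is measured and when. For cell counts after six days of mouse LSK culture, C is positive, because empty disks raise both total and absolute LSK numbers. Such an experiment needs empty-disk and buffer wells throughout, and W comes from loaded minus empty.

5. Here the cells are fixed at 24 hours, and only β-catenin is measured. Empty disks add no measurable β-catenin signal in mouse LSK cells at that time, whereas Wnt3a-loaded disks raise it. C can therefore be taken as zero within the resolution of the assay.

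6. Substituting into step 3 gives W ≈ loaded − buffer. The two planned groups supply everything the calculation needs.

To apply this, process all samples together with the same antibody concentration and instrument settings. Gate single cells consistently, and take the median β-catenin fluorescence for each well. Average the replicate wells for each treatment, then subtract the buffer value from the loaded-disk value. Repeat across independent sorts and report the average difference with its variability.

Keep the two-group design, and attribute a reproducible 24-hour rise to Wnt3a.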